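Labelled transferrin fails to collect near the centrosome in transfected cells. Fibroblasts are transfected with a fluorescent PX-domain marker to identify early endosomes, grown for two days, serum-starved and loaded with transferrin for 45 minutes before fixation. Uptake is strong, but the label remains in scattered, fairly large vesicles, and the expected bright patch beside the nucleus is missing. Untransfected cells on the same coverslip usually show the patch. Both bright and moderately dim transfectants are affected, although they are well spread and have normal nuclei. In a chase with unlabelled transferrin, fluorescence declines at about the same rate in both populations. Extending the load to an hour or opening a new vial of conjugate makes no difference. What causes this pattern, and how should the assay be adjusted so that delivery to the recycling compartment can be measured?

The PX-domain marker itself is the most likely cause. It sequesters PI3P, which early endosomes need to supply the recycling compartment. Transferrin stays in enlarged early endosomes, and the central Rab11 cluster can disperse altogether, much as with Vps34 inhibition. Two days of expression can be enough even in dim cells. The normal chase does not exclude this, because transferrin can return to the surface directly from early endosomes.

The best adjustment is to omit the marker and identify compartments after fixation by staining for EEA1 and Rab11, with γ-tubulin to locate the centrosome. Serum-starve for 30 minutes, pulse with about 25 µg/ml transferrin for 5 minutes at 37°C, then chase with excess unlabelled transferrin for 0, 5, 10, 20 and 30 minutes. Collect z-stacks, since the compartment can lie beneath the nucleus, and measure the fraction of cellular transferrin in the pericentrosomal Rab11 region.

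To confirm the cause, repeat your 45 minute load, comparing the marker with fluorescent protein alone and a non-binding mutant (R57Q for p40phox PX). Normal patches in these controls implicate lipid binding, whereas missing patches suggest transfection stress. Expect scattered Rab11 in cells with the marker, largely separate from the transferrin. An intact Rab11 cluster would instead indicate failed delivery alone.

If live imaging is essential, try low-level GFP-Rab5. Using much less PX DNA and imaging after 12 to 16 hours might work, but there may be no harmless expression level. Either should first be shown to preserve the patch and the Rab11 cluster, since excess Rab5 also enlarges endosomes.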